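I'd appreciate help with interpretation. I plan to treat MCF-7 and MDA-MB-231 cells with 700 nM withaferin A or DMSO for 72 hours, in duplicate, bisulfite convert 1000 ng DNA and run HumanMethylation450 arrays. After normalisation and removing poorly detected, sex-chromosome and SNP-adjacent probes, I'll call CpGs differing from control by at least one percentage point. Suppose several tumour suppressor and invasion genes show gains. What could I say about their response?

The first thing to weigh is how a one-point difference compares with the noise of the measurement. On the 450K array, replicate beta values commonly differ by roughly one to three percentage points, and often more at partly methylated sites. Bisulfite conversion, chip position and variation between cultures all contribute. Normalisation and probe filtering help, but leave much of this scatter, and duplicates give a poor estimate of it.

As a rough illustration, if a probe has a standard deviation of two points per sample, the difference between two duplicate means also has a standard deviation of two points. That probe would cross your threshold about 60% of the time with no drug effect. Many probes are quieter, but across more than 400,000 you could easily get tens of thousands of false calls or more.

A typical gene carries around 15 to 20 probes, so several tumour suppressor and invasion genes would almost certainly show gains even in a comparison of DMSO with DMSO. Their biological relevance therefore adds little evidence. Even a real one-point gain means only about one extra methylated copy per hundred, which would not imply silencing.

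You can gauge the background by applying your rule to one DMSO replicate versus the other, allowing for single arrays being noisier than averages. A stronger design would use at least three or four independent cultures per group, balanced across chips, with a moderated test and false discovery control. Look for shifts of around ten points across neighbouring CpGs, then confirm them by targeted bisulfite sequencing and measure expression.

As planned, passing the cutoff would not let you say that these genes responded to withaferin A. Any with large, consistent regional gains would be candidates for validation, while gains of a point or two would be indistinguishable from noise.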